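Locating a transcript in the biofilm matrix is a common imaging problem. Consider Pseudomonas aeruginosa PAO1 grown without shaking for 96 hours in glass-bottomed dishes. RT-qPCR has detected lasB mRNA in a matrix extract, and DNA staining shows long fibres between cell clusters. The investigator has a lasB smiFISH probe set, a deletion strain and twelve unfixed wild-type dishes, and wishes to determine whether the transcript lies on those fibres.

The customary approach preserves the specimen as completely as possible, but here it gives false negatives. Fibre DNA masks the associated RNA. Limited digestion can brighten the signal severalfold while leaving fibres recognisable.

1. Prepare 100 mM Tris, pH 7.5, with 25 mM MgCl2 plus CaCl2.
2. Expose rinsed dishes to 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I in this buffer for 30 minutes at 37°C.
3. Rinse with nuclease-free water, and apply fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. Incubate with 100 µL of FLAP-annealed probe mix overnight at 37°C, sealed against light and evaporation.
5. Wash, apply 2 µM TOTO-1 for 15 minutes and image.

The correct dose is the lowest that labels continuous fibres clearly, generally 0.05–0.1 mg/mL. Expect some fragmentation at the upper end. Digest deletion-strain, scrambled-probe and FLAP-only controls equally, and retain untreated dishes for morphology. Report the fraction of thresholded probe intensity overlying extracellular DNA. Because validation is narrow and enzyme activity varies, titrate every new batch or strain.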